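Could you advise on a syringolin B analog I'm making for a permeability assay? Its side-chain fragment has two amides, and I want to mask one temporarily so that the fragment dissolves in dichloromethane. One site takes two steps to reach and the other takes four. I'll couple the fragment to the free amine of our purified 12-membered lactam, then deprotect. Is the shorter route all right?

Your ring is already closed when the fragment arrives. Placement matters during phosphonate olefination of Cbz-protected syringolin B precursors in solution. There, 2,4-dimethoxybenzyl (Dmb), put on the lysine ε-nitrogen by reductive amination before phosphonoacetylation, gives about 80–90% closure, whereas on the amide beside the aldehyde it shuts down closure in one known case. Your masking group, whether Dmb or something else, is never present during that reaction and cannot affect it. Take the two-step route, couple the fragment and deprotect as usual.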